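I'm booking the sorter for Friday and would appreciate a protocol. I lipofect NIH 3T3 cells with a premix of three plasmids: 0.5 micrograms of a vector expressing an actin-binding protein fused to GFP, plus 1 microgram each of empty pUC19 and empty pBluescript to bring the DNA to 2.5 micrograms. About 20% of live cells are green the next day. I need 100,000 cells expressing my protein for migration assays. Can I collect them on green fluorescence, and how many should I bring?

Yes, a GFP gate will select the cells you need.

The time to worry about a plasmid mixture is when each member must express something in the same cell. Premixing does not guarantee that, and a cell showing one reporter often lacks detectable expression from another plasmid. You would then need a separate reporter for each and would collect only cells positive for all of them.

Your pUC19 and pBluescript are empty bacterial cloning vectors serving as carrier DNA. They encode nothing your assay requires. Only one plasmid has to be expressed, and its product is fused to the fluorophore you are detecting, so the ordinary procedure applies.

1. Transfect as before, keeping the same DNA amounts and lipid ratio. Include a well with 2.5 micrograms of carrier alone for background, and a GFP-only vector with the same carrier as your migration control.
2. Harvest gently the next day, pass the cells through a strainer, and add a viability dye that is well separated from GFP.
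3. Gate on intact, single, live cells.
4. Set the green threshold above the carrier-only background. Since high levels of an actin-binding protein can alter movement, choose a consistent brightness window for every session.
5. Calculate input as the target number divided by the product of the gated fraction and the expected recovery. At 20% positive and an assumed recovery of one half, that is 100,000 / (0.20 × 0.5), or one million live cells. Bring proportionally more if you narrow the window, and ask the facility for its usual recovery.
6. Collect into complete medium, and rerun a small aliquot to check purity.
7. Let the cells reattach, confirm that they are still green, and start the assay at the same interval after sorting for both groups.

Report the GFP-positive percentage directly as the fraction detectably expressing your fusion protein.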